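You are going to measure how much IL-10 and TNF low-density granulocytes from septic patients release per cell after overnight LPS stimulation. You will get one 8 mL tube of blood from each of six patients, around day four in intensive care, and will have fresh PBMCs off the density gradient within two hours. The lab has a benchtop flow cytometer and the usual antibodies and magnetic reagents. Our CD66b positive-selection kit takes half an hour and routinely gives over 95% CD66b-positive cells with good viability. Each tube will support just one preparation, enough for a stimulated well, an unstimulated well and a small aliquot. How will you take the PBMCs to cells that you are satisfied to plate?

Your cells will come from the mononuclear layer, so their companions will be lymphocytes and monocytes. Around day four of sepsis, low-density granulocytes are usually plentiful enough for two small wells, and processing within two hours limits storage artefacts. CD66b also suits their mixed maturity, whereas selection on CD16 would lose immature cells.

Now consider what 95% purity buys. It is adequate when every cell contributes roughly equally to the measurement. Here, a monocyte can release far more TNF than a granulocyte, and granulocyte IL-10 output may be close to nothing. Even one or two percent monocytes could supply much of your signal. Sepsis blunts their TNF response, but need not silence IL-10. Monocytes stuck to activated granulocytes could also be captured and counted as CD66b-positive events.

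Checking purity afterwards would reveal the problem without repairing it, and you cannot repeat the preparation. Monocytes should therefore be removed first. HLA-DR is a poor handle because it falls in sepsis. CD14 is better, being much brighter on most monocytes than on granulocytes, although you may lose a few granulocytes with it.

An extra magnetic step costs some time and yield, but you can scale down the wells. Bead-induced activation is a lesser worry, which the unstimulated well will partly reveal. Residual lymphocytes respond weakly to LPS, so they do not justify further handling.

I would keep the PBMCs in cold buffer with EDTA, deplete with CD14 beads, run the CD66b selection on the unbound fraction, then wash and plate equal viable counts. Use the aliquot for one flow check with CD66b, CD14, CD33 and a viability dye, counting monocytes including those in doublets, and aiming for about 0.1% or fewer. I am confident that the depletion is worth its cost, though a faint IL-10 signal would still be only provisionally attributable to granulocytes.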